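It takes three chains of the blood protein ANGPTL3, joined together, to inhibit the enzyme endothelial lipase. Serum seems to contain mostly lone, inactive chains, yet a standard antibody test registers both forms. Anyone reading its signal as active inhibitor gets too large a number.

Sports scientists often calculate retained water by subtracting urine from fluid drunk. A concentrated milk drink can be poorly absorbed and send extra water out in stool, which this sum treats as retained. In each case, the label on a total is narrower than its contents.

Exercise.

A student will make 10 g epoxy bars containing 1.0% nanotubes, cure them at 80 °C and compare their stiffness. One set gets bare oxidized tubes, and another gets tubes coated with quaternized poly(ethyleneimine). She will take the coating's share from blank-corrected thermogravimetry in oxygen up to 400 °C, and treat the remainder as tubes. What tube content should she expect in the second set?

Solution. The label here is "polymer", and the total is vanished mass. Burnt tube carbon slips into it as lone chains slip into the inhibitor count, or stool into retained water. She should expect more than 1.0%. If a powder with 20% polymer reads as 50%, she will add 200 mg and get 1.6% tubes, then perhaps credit the coating for any extra stiffness.

The coating probably makes the tubes burn early, which a bare blank cannot reveal, and two- to threefold overestimates of polymer are possible. She should instead measure nitrogen by elemental analysis in the washed, dried powder and both starting materials. The polymer fraction is (N_coated − N_tubes)/(N_polymer − N_tubes). If that gives 0.20, each bar needs 125 mg of powder.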